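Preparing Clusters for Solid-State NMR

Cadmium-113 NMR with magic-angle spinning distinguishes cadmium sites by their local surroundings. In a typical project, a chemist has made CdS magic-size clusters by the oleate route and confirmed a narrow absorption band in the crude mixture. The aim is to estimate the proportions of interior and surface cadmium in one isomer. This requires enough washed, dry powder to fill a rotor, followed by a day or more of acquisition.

Synthesize material for the rotor from cadmium phenylacetate. Oleate-capped clusters may partly become conventional quantum dots during cleanup, inflating the interior cadmium signal. The benefit of phenylacetate is not seen consistently across laboratories, so confirm that isolation neither moves the absorption band nor adds a red tail.

Regulate temperature during drying, storage and acquisition, allowing for frictional heating from spinning. In the solid, the 311 nm isomer can become the 322 nm isomer at 50 °C, and the reverse can occur at 15 °C. Verify the band position again on unpacking the rotor.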